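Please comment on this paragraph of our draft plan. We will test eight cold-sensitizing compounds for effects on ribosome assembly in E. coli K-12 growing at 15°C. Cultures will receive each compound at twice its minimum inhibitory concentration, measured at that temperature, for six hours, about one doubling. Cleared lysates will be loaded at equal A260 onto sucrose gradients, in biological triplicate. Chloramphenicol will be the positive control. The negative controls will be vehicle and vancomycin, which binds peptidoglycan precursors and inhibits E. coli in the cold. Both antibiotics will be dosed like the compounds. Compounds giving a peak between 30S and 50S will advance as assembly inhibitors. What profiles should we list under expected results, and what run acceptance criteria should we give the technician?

What the technician will record is a bump in absorbance between 30S and 50S. We want it to mean that a compound blocked assembly, but all it requires is that cells keep making rRNA and that some of it sits in incomplete or damaged particles at harvest. So what else could put it there, or keep it away?

Too short an exposure seems unlikely, since one doubling allows plenty of new synthesis. Potency was measured at the right temperature, and equal A260 handles differences in yield. Poor lysis conditions could unfold subunits, but that should show in the vehicle too.

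The cold is harder to dismiss. Large-subunit assembly in E. coli is known to be cold-sensitive, so even vehicle may show a shoulder near 40S. Now add a growth-stopping drug for six hours. Chloramphenicol is known to produce incomplete particles largely by unbalancing rRNA and ribosomal protein synthesis, so our positive control itself shows that the peak can arise indirectly.

Can we then promise that vancomycin will look like vehicle? Its target tells us only that it does not act directly on ribosomes. It might shut down rRNA synthesis and leave a clean trace. But prolonged envelope stress, with assembly already struggling, might also strand precursors or degrade mature subunits. I cannot confidently say which will happen. If we require a clean vancomycin trace, the technician could discard the very runs showing that our hit rule is nonspecific.

I would list vehicle as dominant 70S with resolved subunits and possibly a small shoulder, and chloramphenicol as showing extra, abnormally sedimenting subunit particles. Vancomycin should be listed as undetermined, with an intermediate peak possible. Accept a run when vehicle resolves 30S, 50S and 70S and chloramphenicol reproducibly differs from it, stating explicitly that a vancomycin peak is a result to report and never grounds for rejection.

Then change our last sentence so that compounds advance, as candidates only, when their intermediate fraction of total ribosomal absorbance exceeds both vehicle and vancomycin across the triplicates.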